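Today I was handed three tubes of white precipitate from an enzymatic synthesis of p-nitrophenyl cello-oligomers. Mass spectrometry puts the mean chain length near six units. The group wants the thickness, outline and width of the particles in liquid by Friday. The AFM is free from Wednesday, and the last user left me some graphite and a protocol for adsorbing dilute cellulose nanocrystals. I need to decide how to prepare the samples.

These are synthetic sheets of short chains, and the protocol I inherited is for nanocrystals. The aromatic label makes graphite tempting, but there I should expect soft, round features and poor tracking. Their height would be close to the roughly 4 nm of the rigid sheets on mica, so I could easily trust a misleading outline. All three batches will go on mica.

On Tuesday I will spread 60 µL at 4 mg/mL in water over 1 cm² of freshly cleaved mica and let it air-dry for 16 hours. I won't substitute dilute, never-dried adsorption, which is untested here. After rinsing and removing droplets with carbon dioxide, I will paint a nail polish border, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0.

I will tap lightly with a 0.25 N/m probe of 5 nm radius, profile only isolated sheets, and rescan to verify their edges. The evidence is mostly qualitative and drying has unknown effects, so my report will specify mica-bound, dried and rehydrated particles.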